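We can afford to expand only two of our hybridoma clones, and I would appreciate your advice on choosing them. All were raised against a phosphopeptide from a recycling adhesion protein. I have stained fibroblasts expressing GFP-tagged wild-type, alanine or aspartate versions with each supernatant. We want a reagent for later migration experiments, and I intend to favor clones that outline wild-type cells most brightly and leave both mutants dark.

That ranking could eliminate your best clone. The plentiful surface protein may carry little phosphate, with the modified form appearing only briefly inside. A good clone may also stain aspartate strongly, because phosphatases cannot erase that epitope. Rescreen with a recycling block that demonstrably traps GFP internally, treating alanine and knockout cells alike. Favor clones with phosphatase-sensitive blot bands and GFP-associated staining in trapped wild type but neither negative. Do not penalize blank untreated surfaces. Where a clone recognizes the mimic, use it to confirm detection, but do not require this, since many specific antibodies ignore mimics.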